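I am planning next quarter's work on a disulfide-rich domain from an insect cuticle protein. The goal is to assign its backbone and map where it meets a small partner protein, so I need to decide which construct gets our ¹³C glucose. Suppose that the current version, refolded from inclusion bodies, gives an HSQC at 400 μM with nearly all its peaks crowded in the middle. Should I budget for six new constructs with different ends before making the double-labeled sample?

Hold the order until you have one more spectrum. Dilute the current protein twentyfold to 20 μM, bring CHAPS up in steps to 10 mM, and collect a long HSQC. Another refolded domain, TGM-D1, looks similarly crowded but gives many dispersed peaks under these conditions, so your first spectrum is not enough to reject the construct. Use dilution and detergent together, as it is unclear how much each contributes.

Your domain may not respond. If it stays crowded, go ahead with new ends, and examine disulfides and refolding too. If it spreads out, split a 20 μM sample and record equally long spectra with and without CHAPS before counting on a detergent-free fold.

For the interaction, label the partner with ¹⁵N and add 1.2 equivalents of unlabeled domain without detergent. Track peak heights as well as positions, and include a nonbinding domain. TGM-D1 strongly weakens its labeled partner's peaks this way, although labeled TGM-D1 in CHAPS shows no significant response. Lost peaks might reflect nonspecific sticking, so do not read them as a binding site.

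Spend the glucose on the current construct if it gives dispersed peaks at a concentration usable for assignment.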